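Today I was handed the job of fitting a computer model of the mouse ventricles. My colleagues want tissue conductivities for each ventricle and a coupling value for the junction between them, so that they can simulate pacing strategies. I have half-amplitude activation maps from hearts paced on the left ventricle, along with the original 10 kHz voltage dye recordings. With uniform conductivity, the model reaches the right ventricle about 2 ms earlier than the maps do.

I could close that gap by weakening the junction, but then every simulation would inherit any error in the maps. The location and size worry me. Over the thin right wall, light that probably comes from the septum often adds a slow second stage to the upstroke. The taller signal reaches half amplitude about 2 ms late, so my uniform model might already be right.

Before fitting, I will sort the barely filtered recordings by shape and overlay the two-stage sites on my residuals. Then I will rebuild all the maps from Savitzky–Golay derivative peaks, choosing the narrowest window that keeps the peak stable and making sure it lands on the early, fast stage. Subtracting these maps from the originals will show where the criterion matters.

I will fit both versions and hand over both parameter sets. Since the derivative removes only around half the bias, a leftover millisecond at those sites does not justify weaker coupling. I cannot simply subtract a constant either, because these magnitudes are thinly supported and may depend on the rig. I will ask for unipolar electrograms, timed at their steepest fall, before building in a right-sided delay.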